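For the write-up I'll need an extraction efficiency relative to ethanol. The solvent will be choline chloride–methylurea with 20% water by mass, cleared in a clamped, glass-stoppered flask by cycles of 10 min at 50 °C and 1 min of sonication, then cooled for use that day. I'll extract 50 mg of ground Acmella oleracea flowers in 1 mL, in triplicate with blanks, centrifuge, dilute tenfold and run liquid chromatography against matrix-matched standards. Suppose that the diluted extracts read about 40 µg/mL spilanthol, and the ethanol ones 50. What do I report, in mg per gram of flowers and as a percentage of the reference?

Your detector responds to whatever absorbs or ionises at spilanthol's retention time, so it is worth asking whether the solvent or another flower constituent could add to that signal or hide it. Choline chloride and methylurea are very polar and should elute well before spilanthol on a reversed-phase column. Your blanks would reveal a solvent peak, while dilution and matrix-matched standards account for changes in response. If no spilanthol were extracted, you would expect an essentially empty window. Related alkamides are generally minor and separable, so they are unlikely to explain either the readings or their difference.

Water loss during solvent preparation could raise viscosity and alter extraction, but it would take an appreciable change in the 20% water content. At 50 °C, even 100 mL of saturated headspace holds only roughly 8 mg of water, compared with 2 g in a 10 g batch. With the stopper clamped and the solvent cooled and used that day, the loss is negligible.

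Correcting 40 µg/mL for the tenfold dilution gives 400 µg/mL, or 0.40 mg in your 1 mL of solvent. Dividing by 0.050 g gives about 8.0 mg of spilanthol per gram of flowers. With the same extraction volume and dilution, ethanol gives about 10 mg/g. Report those two yields with their triplicate standard deviations, and an extraction efficiency of about 80% relative to ethanol under these conditions.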